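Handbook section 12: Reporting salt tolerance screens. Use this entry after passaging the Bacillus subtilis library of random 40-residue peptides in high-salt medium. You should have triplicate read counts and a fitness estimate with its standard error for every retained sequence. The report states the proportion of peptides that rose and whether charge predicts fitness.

Distinct sequences can be near-identical relatives that pass read filters in every replicate.

1. Cluster by single linkage on pairwise mismatches, at a cutoff where membership is stable, because relatives are not independent draws.
2. List family sizes, because redundancy varies and one family can hold a fifth of the sequences.
3. Keep each family's member with the smallest standard error, because choosing the fittest exaggerates success.
4. Calculate the proportion significantly rising, its interval and the charge regression from these representatives, because counting every relative skews estimates and overstates precision.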